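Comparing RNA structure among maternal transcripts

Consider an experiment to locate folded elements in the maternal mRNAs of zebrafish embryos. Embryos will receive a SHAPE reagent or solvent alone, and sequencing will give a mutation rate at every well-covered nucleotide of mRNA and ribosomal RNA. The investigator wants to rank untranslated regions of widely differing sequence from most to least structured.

A ranking by average reactivity can mislead when one base responds weakly, because regions rich in that base tend to look quiet. A base's reputation is no guarantee. Adenine generally reacts well in SHAPE, yet shows the smallest increase in Arabidopsis seedling mRNA assayed with NAI and TGIRT-III. That observation has limited support and no established explanation, and its reach into other systems is unknown.

The embryo analysis therefore begins with four plots, one per base, of cumulative mutation rates in treated and solvent samples before normalization. When adenine's increase matches the rest, it requires no special treatment.

When the increase is smaller, ribosomal positions known to be unpaired and accessible provide the test. If adenine underperforms there too, the assay is implicated. If it performs normally, its low signal elsewhere points to true pairing or protection and should be left uncorrected.

A lag also calls for a second ranking that excludes adenines, since no amount of averaging removes composition. Accept regions that are quiet in both rankings, and accept those that depend on adenine only when unpaired adenines demonstrably respond.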